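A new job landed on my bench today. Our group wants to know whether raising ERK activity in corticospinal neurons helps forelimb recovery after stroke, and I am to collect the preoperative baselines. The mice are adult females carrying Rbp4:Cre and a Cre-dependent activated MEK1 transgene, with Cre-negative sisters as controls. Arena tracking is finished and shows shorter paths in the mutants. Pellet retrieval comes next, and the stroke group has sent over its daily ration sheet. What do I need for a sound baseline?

A quick write-up would call those shorter paths a corticospinal deficit, when the mice may simply be unwell. Rbp4:Cre also recombines in liver, and activated MEK1 enlarges that organ. The sisters have normal livers, so they can't separate the explanations. Worse, ordinary mild rationing can make these mutants sicken and die, and a heavy liver could disguise wasting. Dropping the ration sheet is my most important decision.

First I'll compare liver weight divided by body weight in a few mutants and sisters of testing age, and check the liver for recombination.

The test animals will get sucrose pellets at home for at least a week, followed by two days of getting used to the chamber and two of shaping. I'll take chow away for only 2-4 hours before a single daily 5-minute session, short enough to keep them keen. Otherwise they eat freely, and controls get identical treatment.

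I can't assume a schedule suited to males over five days will suit females or weeks of retesting, so I'll pilot it. I'll begin at two hours and move toward four only if healthy mice reach too little. I'll assess body condition daily, stop fasting and consult the vet at any sign of illness, and have any mouse that dies necropsied. Why and how often these mutants die is unknown.

Each mouse must make at least 20 reaches during shaping. My score will be successes divided by attempts. I'll compare attempts and exclusions across genotypes, and make sure controls actually improve.

I'll record the arena result as lower spontaneous activity, with liver pathology a plausible but untested cause. Then I'll set it beside rotarod performance and another driver covering layer V, such as Nex:Cre. Normal results there would weaken a cortical account without ruling it out. To claim layer V, I'd need a brain-restricted manipulation, such as a locally injected Cre-dependent vector.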